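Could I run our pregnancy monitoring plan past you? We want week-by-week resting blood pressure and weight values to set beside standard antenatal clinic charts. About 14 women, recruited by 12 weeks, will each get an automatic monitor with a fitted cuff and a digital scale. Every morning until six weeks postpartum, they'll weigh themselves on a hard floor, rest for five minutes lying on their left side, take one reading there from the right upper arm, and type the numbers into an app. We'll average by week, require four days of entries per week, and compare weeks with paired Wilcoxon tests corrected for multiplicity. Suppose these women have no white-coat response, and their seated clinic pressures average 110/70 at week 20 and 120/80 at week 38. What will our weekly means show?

Home devices and typed entries can introduce error, but a monitor validated for pregnancy with a fitted cuff should usually be within a few mmHg, and occasional typing mistakes can be screened out. Morning weights may run roughly a kilogram below clothed clinic weights, with little effect on the gain curve.

Posture matters much more. When a woman lies on her left side, her right upper arm is roughly 12 to 20 cm above her heart. Each centimetre lowers the pressure at the cuff by about 0.75 mmHg, so both systolic and diastolic readings will be roughly 10 to 15 mmHg below heart-level values. That is as large as the whole rise you expect between weeks 20 and 38. Averaging cannot remove it, and your paired tests will not reveal it because it is present every week.

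Your weekly means will probably be around 98/58 at week 20 and 108/68 at week 38, give or take several mmHg. The rise should survive, as should the weight trend, but the pressures will look falsely low beside clinic charts, mimicking a white-coat effect. A true 140/90 could appear as a reassuring 128/78, which matters for recognising pre-eclampsia.

Have the women measure seated after five minutes of rest, with back supported and cuff at heart level. If they must lie on their side, use the lower, left arm, collect paired seated readings to establish the offset, and base referral decisions on the seated values.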